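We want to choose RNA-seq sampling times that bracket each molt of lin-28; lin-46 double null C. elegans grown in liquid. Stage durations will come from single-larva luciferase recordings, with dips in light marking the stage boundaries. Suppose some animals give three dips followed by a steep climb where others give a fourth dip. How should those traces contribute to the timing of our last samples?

Light dips because a molting larva stops ingesting luciferin, so dip timing captures only molts that darken the well. In these double mutants in liquid, about half the fourth dips are replaced by a rise, which accompanies failed pharyngeal cuticle shedding and likely marks an attempted molt. It follows that dips alone would base your last samples on half the population. Bursting also raises light, so anatomy must separate the two. Log each such rise as a suspected defective molt, recover those animals and examine their heads, then set sampling times with completed and attempted molts tabulated separately.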